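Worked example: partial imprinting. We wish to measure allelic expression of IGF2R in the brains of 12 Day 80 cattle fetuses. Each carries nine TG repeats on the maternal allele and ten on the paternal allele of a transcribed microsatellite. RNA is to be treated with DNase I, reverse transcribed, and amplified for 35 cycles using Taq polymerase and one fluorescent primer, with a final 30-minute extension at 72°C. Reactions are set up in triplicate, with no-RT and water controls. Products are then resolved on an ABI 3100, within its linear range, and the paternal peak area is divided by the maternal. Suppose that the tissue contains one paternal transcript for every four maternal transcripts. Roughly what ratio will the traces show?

With alleles only one repeat apart, the thing to check is Taq slippage. The abundant maternal allele could generate ten-repeat products that land on the paternal peak. Because maternal template is four times as plentiful, each 1% of forward stutter adds about 0.01 to the ratio, so it would take around 5% to push 0.25 to 0.30. However, slippage mostly removes repeats, and for a tract as short as nine TGs, gains are likely to be only roughly 1–2%. That would matter when trying to demonstrate complete silencing, but it is small beside your paternal signal.

The commoner backward stutter sends maternal product to eight repeats, clear of both measured peaks, and sends some paternal product into the maternal peak. Both alleles lose similar fractions. Taking backward stutter as roughly 15% of each parent peak and forward stutter as 1%, the paternal area is 1 + 0.04 and the maternal area is 4 + 0.15, so the two small effects nearly cancel.

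You should see a paternal to maternal ratio of about 0.25, equivalent to a 20% paternal share, with a small stutter peak two bases below the maternal peak.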